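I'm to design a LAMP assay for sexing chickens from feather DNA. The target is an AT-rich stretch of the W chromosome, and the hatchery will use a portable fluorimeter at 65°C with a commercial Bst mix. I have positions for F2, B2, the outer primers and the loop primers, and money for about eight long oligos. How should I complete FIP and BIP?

What remains is the part of each primer that makes the new strand curl back and pair with itself. Ordinary Tm calculations describe partners that diffuse independently. When they are physically joined, fewer bases probably suffice, and adding more may just create opportunities for wrong structures.

If I extended F1c and B1c until they reached the customary 65°C, this AT-rich target would make them especially long. Any resulting template-free amplification would score males as females. I don't know that it will happen with this mix, but stems of about 12-17 nt often give faster or cleaner reactions, and eight oligos will let me find out.

I'll draft conventional stems, then shorten both together from their 5′ ends to make four pairs at roughly 57, 52, 47 and 40°C. That normally means about 17, 15-16, 14 and 12 nt, though mine will need a few extra bases. The lowest stays in because some sets only become clean down there.

After checking the complete primers for dimers, I'll run replicate hen DNA and no-template reactions for 90 minutes. Cleanliness decides first and speed second. The chosen pair then faces about 20 male extracts and a dilution series of hen DNA in feather extract.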